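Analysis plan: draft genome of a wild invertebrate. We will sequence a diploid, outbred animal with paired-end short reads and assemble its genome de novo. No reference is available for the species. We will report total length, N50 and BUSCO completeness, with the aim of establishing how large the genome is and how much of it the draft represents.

A hasty report could mistake a long assembly for a large, well-covered genome. In the nematode Halicephalobus mephisto, shattered Platanus and SOAPdenovo2 assemblies gain about half in length, chiefly as fragments below 1 kb, while losing real sequence. N50 and BUSCO completeness mark them as poor but do not expose the gain. Whether other species behave this way is unsettled, so we will use the following screen as a starting point.

We will assemble under several settings, presuming none safe. For each draft we will calculate the fraction of length lost between cutoffs as (L200 − L1000) / L200, where L200 and L1000 are the totals in sequences of at least 200 bp and 1 kb. We will then align the reads with BWA-MEM, call SNPs with BCFtools, and compare SNPs per base with the heterozygosity that GenomeScope estimates from the raw reads.

Size filtering will not count as a repair, because it cannot restore missing sequence and can remove genes. Any draft combining a steep loss with low heterozygosity will be replaced using another setting or assembler.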